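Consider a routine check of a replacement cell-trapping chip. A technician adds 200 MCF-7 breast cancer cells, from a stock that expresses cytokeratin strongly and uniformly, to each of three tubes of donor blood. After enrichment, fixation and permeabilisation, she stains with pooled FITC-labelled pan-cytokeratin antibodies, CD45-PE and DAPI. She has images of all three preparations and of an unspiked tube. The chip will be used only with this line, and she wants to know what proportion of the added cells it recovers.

The choice of stain depends on how much cytokeratin the cells contain. When the protein is scarce, even pooled direct conjugates can leave most cells too dim to count. That calls for unlabelled primaries, a bright subclass-specific secondary and a CD45 antibody of another subclass. This stock expresses cytokeratin strongly, so the one-step stain is adequate and the existing images can be used. Set the threshold against the unspiked blood and count nucleated, cytokeratin-positive, CD45-negative cells. Calculate percentage recovery as 100 × count / 200 for each tube, and report the mean and range.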